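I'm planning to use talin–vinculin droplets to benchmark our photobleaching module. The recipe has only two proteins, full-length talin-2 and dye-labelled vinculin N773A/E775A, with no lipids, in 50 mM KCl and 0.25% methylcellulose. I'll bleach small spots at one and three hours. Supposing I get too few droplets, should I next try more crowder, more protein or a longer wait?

Before adjusting those, notice that you'd be judging a single release by its final effect. When something is secured twice, freeing one attachment changes little, and it's easy to decide that attachment never mattered.

Lamins, which line the nucleus, show this well. A mutant that assembles poorly can remain at the nuclear rim because a lipid anchor holds it there. Its defect emerges when the anchor goes too.

Vinculin's equivalent of that anchor is a second contact between head and tail, which N773A/E775A spares. Your protein will stay too closed to network talin, and you could spend weeks blaming the buffer.

Change the construct first. In the absence of another activator, talin-2 condensation needs both vinculin contacts disrupted, so combine N773A/E775A with the tail changes K944Q, R945Q and K1061Q. Trimming vinculin to its talin-binding domain doesn't work, probably because that piece can't connect talin dimers. Leave methylcellulose at 0.25%, test the full-length fivefold mutant with equimolar talin from 1 to 6 µM, and begin imaging at one hour.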